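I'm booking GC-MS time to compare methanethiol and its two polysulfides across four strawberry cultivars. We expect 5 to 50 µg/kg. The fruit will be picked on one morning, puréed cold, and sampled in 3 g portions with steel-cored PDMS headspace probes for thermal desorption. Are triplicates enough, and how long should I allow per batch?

Both answers depend on whether your most reactive compound survives collection. When preparation changes a molecule, every replicate repeats the change, and good precision hides the error. Cytologists meet this when strong acid fixative gives false strand-specific staining in fly chromosomes, probably by nicking the DNA.

For you, the questionable contact is between thiol and steel, where oxidation could turn methanethiol into polysulfides. All four cultivars might then look thiol-free, with their differences assigned to trisulfide.

Steel-cored probes can miss methanethiol completely, and a carbon-containing coating need not rescue them. The cause isn't settled and other labs' experience is mixed, so book a pilot first. Spike methanethiol alone near 10 µg/kg, looking for its peak and any polysulfide gain. Test your probe against a thin-film SPME device and one glass-jacketed PDMS bar, suspended over the same unstirred sample and desorbed together. Set replicate numbers from the scatter of whichever passes. For the pair, allow 150 minutes at 40 °C, plus three hours of reconditioning under nitrogen at 230 °C between uses.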